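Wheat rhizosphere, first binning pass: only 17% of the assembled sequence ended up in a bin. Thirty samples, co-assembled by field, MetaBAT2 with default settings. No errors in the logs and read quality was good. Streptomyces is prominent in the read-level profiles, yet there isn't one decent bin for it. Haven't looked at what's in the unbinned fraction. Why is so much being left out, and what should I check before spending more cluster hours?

Most of your assembly is probably too fragmented to bin. MetaBAT2 ignores contigs under 2,500 bp by default, and 17% is unremarkable for rhizosphere. Streptomyces is especially awkward because an abundant genus can comprise many related strains, each with a large, GC-rich genome at modest coverage.

Before rerunning, check these in order:

- Calculate the share of assembled bases in contigs of at least 2,500 bp. If it's near 20 to 25%, the binner used most of what it could, and assembly is the limit.
- Classify a subset of unbinned contigs and inspect Streptomyces length and depth. Short contigs below about 5x need more data. Short, deep ones suggest strain mixing, so try assembling the richest samples individually with metaSPAdes.
- If long, well-covered contigs remain unbinned, confirm that the depth table has separate columns for each sample. Then try SemiBin2, and MetaBAT2 with a 1,500 bp minimum, on one field using the existing alignments. If their depth is only about 1x or less per sample, the profiles may be too noisy to cluster. Merging similar samples into several contrasting groups sometimes helps, so compare bin quality both ways on that field.
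- Check for wheat and fungal sequence, which inflates the denominator. Filter wheat reads before any reassembly.

Also look at the fraction of reads mapping to bins, which better reflects how much of the community you've captured.

If Streptomyces stays fragmented, analyse its genes without binning, or get genomes through long reads or isolation. It usually grows readily on starch casein agar.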